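When does a blank result mean that nothing is there? Consider counting tumour cells in blood by their cytokeratin. Antibodies carrying their own fluorescent label light up cells with plenty of this protein, but miss most with little. A brighter method, using a second antibody, finds many of the missing cells.

Or consider LRRK2, a protein readily detected in human immune cells by flow cytometry. The same staining can leave normal mouse cells indistinguishable from those lacking the gene, probably because mouse cells make less. Both methods earn our trust on strong targets, and then leave weaker ones buried in background.

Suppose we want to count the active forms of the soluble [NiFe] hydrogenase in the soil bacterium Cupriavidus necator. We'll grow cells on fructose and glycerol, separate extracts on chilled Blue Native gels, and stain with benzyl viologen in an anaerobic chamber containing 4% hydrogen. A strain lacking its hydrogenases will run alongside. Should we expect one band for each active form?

We should expect a minimum count. Forms that work well in dilute hydrogen would be our bright cells, persuading us that the stain is fine. Any needing more would be our mouse cells, matching the deletion control despite being present. We might then describe a varied enzyme population as uniform. The resemblance is one of logic, however. Those cells are probably short of target protein, while an abundant enzyme complex could be short of substrate, so hydrogen is what we should increase.

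For cyanobacterial Hox hydrogenase, a few percent H2 can hide even a major complex, probably for that reason. Whether it happens in Cupriavidus needs checking. Seal one gel in a gas-tight vessel with anoxic 1 mM benzyl viologen, flush with 100% H2 at a safely vented station, and photograph under that gas until bands cease to appear. Compare a chamber duplicate with the same load, dye and time. If dilute hydrogen is hiding forms, the first gel should show extra bands absent from the deletion lane. Take your count from the pure-hydrogen gel, using mass spectrometry to exclude bands from the bacterium's other hydrogenases.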